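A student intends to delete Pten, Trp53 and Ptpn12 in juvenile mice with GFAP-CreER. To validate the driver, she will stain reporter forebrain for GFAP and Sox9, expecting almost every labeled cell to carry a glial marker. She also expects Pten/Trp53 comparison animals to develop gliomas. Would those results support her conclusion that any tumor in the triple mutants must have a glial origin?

A quick verdict of "glia only" would wrongly exclude rare cells in tissues she never sampled.

**1. Why would neither result establish her conclusion?**

Forebrain staining says nothing about skin, and the comparison cross reveals only what two deletions can transform. One GFAP-CreER line, on a mainly FVB/NJ background, reaches rare skin endothelium. Pten/Trp53 loss causes no cutaneous vascular lesions, yet the triple deletion at four to six weeks causes angiosarcoma in almost every animal.

**2. How should she test her own driver?**

She should give reporter mice her intended tamoxifen regimen, include uninduced and Cre-negative controls, and co-stain skin and brain for CD31. Working through several sites and mice, she should select vessels first and then look for reporter within them, using confocal stacks to exclude neighboring cells.

**3. What should she do if a few endothelial cells are labeled?**

Provided Cre-negative tissue lacks the signal, the driver reaches endothelium, and the deleted genes will decide whether angiosarcoma follows. She should drop the blanket claim of glial origin, watch for dark skin lesions and look for internal tumors at necropsy.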